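Spinning a vaccine sample removes its aluminum adjuvant but leaves the preservative thimerosal dissolved. On reaching the plate of a competitive antibody assay, it reduces the signal, possibly by harming the detection reagents. Because this assay reads backwards, the vaccine can seem too potent.

DNA extraction from sheep nasal swabs also lets something through, perhaps excess background DNA. It hinders PCR enough that animals carrying mycoplasma test negative. In each case, a separation is trusted to remove interference, and what it misses dampens detection.

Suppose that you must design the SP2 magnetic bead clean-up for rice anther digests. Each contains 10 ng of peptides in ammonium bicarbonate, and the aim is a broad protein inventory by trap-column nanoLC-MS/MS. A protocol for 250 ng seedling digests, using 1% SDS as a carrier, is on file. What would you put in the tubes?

Start by matching the parts.

| Part | Vaccine | Swab | Anther |
|---|---|---|---|
| Separation | Spin | Extraction | SP2 |
| Leftover | Thimerosal | Possibly DNA | Probably SDS |
| Signal | Lower | Lower | Lower |
| Mistake | Potency overstated | Carriers missed | Proteins missed |

The table suggests the risk, but its size must be learned. SP2 handles 5% SDS at 250 ng. At 10 ng, expect 1% to broaden peaks and leave only about a quarter of the identifications.

The remedy differs too. Swab inhibitors arrive with the specimen and are diluted, whereas you can simply choose another carrier. Mixed-length polyethylene glycol (PEG) at 0.01–0.1% can more than make up for clean-up losses, particularly of hydrophobic peptides.

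Leave out SDS, and prepare 2% PEG from equal parts of sizes 200, 400, 600, 3000, 4000 and 8000. For 0.1%, add 0.75 µL to 14.25 µL of digest. Then bind with 6 µL of carboxylate beads (50 µg/µL) and 399 µL of acetonitrile.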